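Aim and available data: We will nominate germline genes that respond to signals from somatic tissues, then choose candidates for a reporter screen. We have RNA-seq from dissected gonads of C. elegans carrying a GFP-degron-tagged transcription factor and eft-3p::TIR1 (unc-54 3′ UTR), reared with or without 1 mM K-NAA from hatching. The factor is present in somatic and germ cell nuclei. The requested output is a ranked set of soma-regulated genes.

The factor resides in germ cells, and prolonged auxin with this driver can deplete it there. Our ranking could therefore present the factor's own germline targets as responses to the soma. Support for this concern is narrow and findings differ across labs, so we will check before ranking.

1. Under the sequencing conditions, we will average GFP in about three distal regions at the gonad midplane, located with an independent germline marker.

2. We will calculate retention as (test − background)/(reference − background). Untagged driver-and-marker animals supply background, and tagged animals without TIR1 supply the reference. Every driver will be measured with and without auxin.

3. We will profile gonads after germline-only (sun-1p), intestinal (ges-1p) and sheath (lim-7p) depletion.

4. Genes will qualify only if they respond to somatic depletion with germline factor preserved. Those unchanged by sun-1p depletion at least as deep as with eft-3p will rank highest.

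We will cross-check leading candidates with germline-restricted versus whole-animal RNAi. Changes supported only by unverified eft-3p data will be labeled "site unresolved" and withheld from the screen.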